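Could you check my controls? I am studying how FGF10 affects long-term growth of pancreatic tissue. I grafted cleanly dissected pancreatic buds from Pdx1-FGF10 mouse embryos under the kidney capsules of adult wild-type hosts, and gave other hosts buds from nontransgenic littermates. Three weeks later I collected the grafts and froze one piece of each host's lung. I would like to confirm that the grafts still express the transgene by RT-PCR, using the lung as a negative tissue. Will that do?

Use primers that distinguish the transgene from endogenous Fgf10, which normal lung expresses, and then go ahead with your samples.

Lung is a poor negative in embryos that carry Pdx1-FGF10 themselves. Their brief, low-level lung expression can become persistent, seemingly because FGF10 maintains the expressing progenitors. Around half of such founders have lung malformations, which may be restricted to one lobe, so each lobe needs testing. Your lungs come from wild-type hosts and developed without the construct. One piece per host is enough.

Extract lung and graft RNA with separate tools, treat it with DNase, and reverse-transcribe equal amounts. Include water, reactions without reverse transcriptase and a known positive sample. Amplify a reference transcript too, so that a blank lane cannot be blamed on degraded RNA. Run the nontransgenic grafts as your tissue-matched negatives, and use them for the growth comparison.

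A correctly sized product in the transgenic grafts, with clean negatives, shows continued expression. If a host lung gives a band, check first for carryover or poor primer specificity.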